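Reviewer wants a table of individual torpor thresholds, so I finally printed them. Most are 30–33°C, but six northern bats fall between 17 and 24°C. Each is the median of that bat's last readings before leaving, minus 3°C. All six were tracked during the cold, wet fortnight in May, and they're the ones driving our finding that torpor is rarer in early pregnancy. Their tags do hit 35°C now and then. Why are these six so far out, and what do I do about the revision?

Most likely those six were torpid or still cool during the readings you used as their baseline. In cold weather, bats can stay cold for days, and some never register warm skin even before leaving. Baselines of 20–27°C would then make real torpor score as normal, and the 35°C readings argue against a simple calibration error. Treat the pregnancy finding as unsupported until you have rescored.

1. Plot their traces with air temperature and assigned departures. Bats often stay in on cold, wet nights, so some "departures" may be signal dropouts or the end of a recording window. Look for fluctuating signal strength and then absence, since cool skin alone doesn't make a departure false.
2. Check for loose tags or readings taken in flight, both of which read low in cold air, and exclude periods of poor contact.
3. Recalculate every bat's threshold as the 80th percentile of all its valid readings minus 3°C, which uses warm spells whenever they occur. This rule of thumb isn't physiologically validated and needs over a fifth of readings to be warm, which your six may lack, so check it on each trace. If it lands among cold readings, report those durations as lower bounds and try a higher percentile, sustained warm periods or the other bats' median threshold.
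4. Rerun the model with weather included, then check it with fixed cutoffs of 28 and 30°C and without the six. Compare daily minimum skin temperatures too, since they need no threshold. If early pregnancy was sampled only in that fortnight, you may be unable to separate stage from weather.

The effect could vanish or reverse. Tell your co-authors and the editor now, ask for an extension if needed, and give the reviewer both original and corrected thresholds.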